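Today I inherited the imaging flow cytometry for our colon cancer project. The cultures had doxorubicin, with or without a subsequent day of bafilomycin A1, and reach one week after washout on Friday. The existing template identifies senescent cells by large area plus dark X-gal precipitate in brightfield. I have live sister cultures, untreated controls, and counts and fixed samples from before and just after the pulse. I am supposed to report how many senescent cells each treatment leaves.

Running the template unchanged could make surviving senescent cells look eliminated. X-gal darkening needs lysosomal enzyme activity, which can still be nearly absent a week after bafilomycin. A cell that passes the area gate would fail anyway, so I must take darkness out of the definition.

I'll give sister cultures EdU for 24 hours and count EdU-negative cells exceeding the untreated 95th percentiles for area and p21. I won't substitute side scatter, since bafilomycin can increase granularity.

For each time point I also need propidium iodide and RNase profiles of at least 10,000 events, with common gates anchored on untreated 2C. The images will help me separate giants from doublets. I'll report the share above 4C and multiply it by the culture count, since delayed diploid regrowth can distort that share.

This score is unvalidated here, so I'll check that it tracks X-gal after doxorubicin alone. If polyploid cells are rare, I'll lean on the arrest markers. I still want per-cell IL-8 and VEGF, death and regrowth measurements before concluding anything.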